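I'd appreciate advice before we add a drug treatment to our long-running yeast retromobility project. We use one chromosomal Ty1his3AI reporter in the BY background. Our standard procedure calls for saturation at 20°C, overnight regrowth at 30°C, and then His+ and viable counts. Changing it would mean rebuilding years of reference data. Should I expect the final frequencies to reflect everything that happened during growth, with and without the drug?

You should not count on that. Apparent rates can fall by a factor of about six between mid-exponential and early stationary phase. The His+ fraction can also drop during regrowth at 30°C, although that loss is known from density-fractionated stationary cells. Since switching would be expensive, first find out whether your comparison is affected.

Set up replicate treated and untreated cultures at 5,000 cells/mL and 20°C. Measure each in mid-exponential phase at similar densities, again at saturation, and once more after your overnight regrowth. Plate every sample as you take it. Then divide each later His+ frequency by that culture's exponential frequency, and compare these ratios between the groups. The exponential value is a reference point and is not a proven measure of true insertion.

If frequencies hold or rise as expected, keep your procedure. If both groups fall by the same factor, keep your relative comparisons and standardize harvest and outgrowth. If they fall by different factors, switch to direct plating after matched doublings and report the drug's effect separately for each phase.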